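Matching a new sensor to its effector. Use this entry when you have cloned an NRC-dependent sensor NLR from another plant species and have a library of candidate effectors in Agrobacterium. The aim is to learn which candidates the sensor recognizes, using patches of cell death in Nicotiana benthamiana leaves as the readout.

Most people go straight to wild-type plants and try a weaker promoter if everything dies. That can fail, because a foreign sensor may activate the resident NRCs without an effector even at moderate expression.

1. Express the sensor alone in wild type and nrc2/3/4, since nobody knows how often this happens. Death only in wild type calls for replacing the helpers. A quiet, functional sensor can stay in wild type.

2. Use the knockout for replacement, because adding a helper removes none.

3. Test 35S-driven donor NRCs with and without sensor, taking NRC2 first for an NRC2-dependent sensor. Keep a quiet one, as donor origin guarantees nothing.

4. Check it with a known compatible pair, because silence could mean inactivity. This becomes your positive control.

5. Co-deliver sensor, helper and one effector per spot, since the knockout needs the helper supplied. Begin at OD600 0.2 and score after three days against sensor plus helper alone.

6. Retest hits with an unrelated sensor to establish specificity, and infect stable transformants to establish resistance.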